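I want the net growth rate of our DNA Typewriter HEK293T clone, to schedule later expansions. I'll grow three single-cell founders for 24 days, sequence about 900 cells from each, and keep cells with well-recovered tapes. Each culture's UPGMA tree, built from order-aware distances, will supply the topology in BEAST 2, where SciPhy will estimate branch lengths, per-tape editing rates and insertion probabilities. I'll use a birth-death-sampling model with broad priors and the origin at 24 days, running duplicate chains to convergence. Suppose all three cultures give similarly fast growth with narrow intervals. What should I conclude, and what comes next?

Agreement among three cultures would show that the procedure is repeatable, but all three would share any bias in it. My intervals are conditional on one UPGMA topology per culture, and duplicate chains only show that I have explored that conditional answer properly.

At roughly one doubling a day, each founder would produce around ten million cells, of which I sample about one in ten thousand. Most branching in my tree should therefore fall in the first ten to twelve days, while the population is still in the hundreds or thousands. The growth estimate depends on how tightly those early nodes are spaced. If UPGMA joins the wrong cells, SciPhy has to explain their shared edits as independent events, which could push common ancestors earlier and crowd the nodes together. That would look like faster growth. I am less sure of the direction than of the sensitivity, since squeezing twelve days of branching into ten raises the rate by about a fifth. An error of 0.14 per day becomes a fourfold error over a ten-day expansion.

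The difficulty of separating birth, death and sampling fraction worries me less, because net growth can be constrained even when its components are not. Filtering on tape recovery should mostly thin the sample, unless recovery follows lineage. Late tape saturation would mainly affect the long terminal branches, though it reinforces that I learn little about the later, denser culture I want to schedule. By comparison, even a twofold error in a final cell count shifts the 24-day average by only 0.03 per day.

I would treat the fast rate as provisional and schedule from cell counts. I'll count viable cells at harvest, correct for any splits, and divide the natural log of that total by 24 for each founder. If the tree-based rate is clearly higher, I'll suspect the fixed topology or later slowing, and keep that estimate out of the expansion calendar.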